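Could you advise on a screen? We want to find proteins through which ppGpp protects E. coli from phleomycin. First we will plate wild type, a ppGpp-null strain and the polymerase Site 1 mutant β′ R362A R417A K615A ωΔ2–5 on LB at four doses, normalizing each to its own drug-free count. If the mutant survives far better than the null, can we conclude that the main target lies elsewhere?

Unequal plating efficiency is the usual objection, but your normalization handles it. My concern is that you would infer a second route from whatever persists after an unverified removal of the first. Remnants can accomplish a great deal. Enzymologists who filter out a sugar-interconverting enzyme can credit the next enzyme with extra substrates, probably because traces of the first slip through and keep working.

You could likewise credit extra targets with protection that Site 1 still supplies. Your allele, based on low-resolution structures, spares the hydrogen bonds that recognize guanine and probably still binds some ppGpp. The screen might chase a gap created by the allele.

So no: this mutant's mild phenotype can greatly understate the site's role. Use β′ K615A I619A D622A Q623A with intact ω, which removes base recognition and nearly matches the null's sensitivity. Verify the loss of binding by titrating wild-type and mutant elongation complexes against 0.1 µM radiolabeled ppGpp. Then repeat your four doses, and base the screen on whatever gap remains.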